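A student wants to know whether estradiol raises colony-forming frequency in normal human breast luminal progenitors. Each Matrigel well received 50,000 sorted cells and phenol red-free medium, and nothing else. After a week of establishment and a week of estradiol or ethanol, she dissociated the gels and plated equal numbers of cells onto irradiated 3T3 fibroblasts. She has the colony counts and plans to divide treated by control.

Colonies equal epithelial cells plated times progenitor frequency. That frequency reflects the input, the hormone and any background stimulation. Fibroblasts inside the treatment gels can nearly double it themselves, hiding estradiol's contribution. Her cells met fibroblasts only afterward, in identical readout dishes, so that problem is absent. Equal plating numbers cancel, leaving her planned calculation:

Frequency ratio = estradiol colonies / ethanol colonies.

She should go ahead. Because responses vary between laboratories, she can confirm signaling in spare gels with PGR, GREB1, H19 and ESR1 at 24 hours, and perhaps day seven. Flat PGR alone would not disqualify them.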